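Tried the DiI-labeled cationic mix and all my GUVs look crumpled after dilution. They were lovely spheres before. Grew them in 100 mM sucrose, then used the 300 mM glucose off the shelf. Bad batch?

The batch is probably fine, and the crumpling is osmotic. With 100 mM sucrose inside and up to 300 mM glucose outside, water leaves until the vesicles have as little as a third of their original volume. Their membrane area stays the same, so the excess folds up.

For the next dilution:

1. Mix one part of your 300 mM glucose with two parts water to make 100 mM. If you have an osmometer, match it to the sucrose recovered from the chamber within about 5%, since evaporation during growth can raise the concentration.
2. Gently add one volume of undiluted GUVs to five to ten volumes of this glucose, using a cut tip.
3. Allow 10 to 15 minutes for settling. Sucrose is still denser at equal concentration, so they will sink and show phase contrast.
4. Keep the well covered, because evaporation will slowly deflate them again.

To confirm the cause, dilute a second aliquot into the growth sucrose. Spheres in both that and the 100 mM glucose settle it. If only the glucose sample looks wrong, make fresh glucose, as the shelf bottle may be mislabeled or contain salts. If both are damaged mainly at the bottom, the cationic membranes are sticking to the glass, and a PLL-g-PEG coating should help.

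If you have already diluted everything, try adding water in several small steps, a few minutes apart, until the outside is back near 100 mM. That takes up to two volumes of water per volume of sample. Some should round up, but those that have budded or formed internal tubes may stay smaller or messy, so regrow for anything quantitative.

If your experiment needs about 300 mOsm, for example with cells, grow the next batch in 300 mM sucrose and use the shelf glucose as it is. You will also get faster settling and stronger contrast.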